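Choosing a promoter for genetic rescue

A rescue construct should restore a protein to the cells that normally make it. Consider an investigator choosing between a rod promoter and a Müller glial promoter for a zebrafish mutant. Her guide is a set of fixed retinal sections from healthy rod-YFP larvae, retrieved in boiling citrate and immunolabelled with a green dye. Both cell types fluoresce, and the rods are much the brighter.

These images cannot justify the rod promoter, since the rods might look identical without antibody. Heat that silences GFP can leave YFP and DsRed fluorescent, and lithium borohydride need not remove them either.

Before cloning, she should relocate the target to far-red or label non-transgenic siblings, requiring rod signal that depends on the primary. The glial signal needs only ordinary antibody validation. Because laboratories report differing outcomes, she should also image unstained transgenic tissue before and after retrieval at unchanged staining settings. Green becomes usable only when it fades to the treated sibling's level.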